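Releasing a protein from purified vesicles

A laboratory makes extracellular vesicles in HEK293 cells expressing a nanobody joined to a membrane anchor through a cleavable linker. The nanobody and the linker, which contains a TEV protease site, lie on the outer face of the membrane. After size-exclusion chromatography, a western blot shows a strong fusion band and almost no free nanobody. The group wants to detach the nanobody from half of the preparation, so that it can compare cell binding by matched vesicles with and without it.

Most workers would first incubate the purified vesicles with the appropriate protease, and here that is correct.

Postponing cleavage causes trouble when cargo inside a vesicle depends on a self-cleaving linker, such as the NS3 module TimeSTAMP. Vesicles made with its inhibitor, asunaprevir, remain almost uncut despite washing and warming, so they must be produced without the drug if free cargo is wanted. This nanobody, however, hangs from an exposed TEV site. Fresh enzyme can reach it from the buffer, and an intact fusion is expected until that enzyme is supplied.

Divide the preparation in two. Add TEV protease to one half at the supplier's recommended ratio, and give the other half buffer alone. Incubate both overnight at 4 °C without detergent. Blot samples before cleanup and calculate the cleaved fraction as free/(free + fusion). If digestion is incomplete, add enzyme or allow more time. Finally, repeat the chromatography on both halves to remove protease and released nanobody, recount the particles, and use equal numbers in the binding assay.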